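Four days after entering a bean leaf, a mutant bacterium supplied with its missing gene may seem no better off. By two weeks it can be competing normally. The lag possibly reflects altered expression from the plasmid carrying the gene. Whatever the reason, a harvest timed for a prompt effect writes off a tardy one.

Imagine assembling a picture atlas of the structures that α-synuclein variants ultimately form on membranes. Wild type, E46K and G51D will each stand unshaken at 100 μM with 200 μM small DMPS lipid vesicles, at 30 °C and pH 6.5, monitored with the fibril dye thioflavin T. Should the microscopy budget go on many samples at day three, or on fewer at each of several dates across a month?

A single collection date presumes that every subject is ready together, and catches the stragglers half finished. Day three would be our premature leaf harvest: wild type's signal has settled, but G51D's has not begun to climb, and the atlas could portray it as unable to make fibrils.

Spread the samples out. For reasons still unknown, the slow variants can linger at baseline or on interim plateaus for 200–300 hours, then overtake wild type's brightness fiftyfold. Even wild-type fibrils can thicken while their glow stays constant. Record fluorescence for at least 400 hours, allowing 600, with wild type using less than 1% of the detector's range. Take electron micrographs and circular dichroism spectra, which report protein folding, at 200, 400 and 600 hours.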